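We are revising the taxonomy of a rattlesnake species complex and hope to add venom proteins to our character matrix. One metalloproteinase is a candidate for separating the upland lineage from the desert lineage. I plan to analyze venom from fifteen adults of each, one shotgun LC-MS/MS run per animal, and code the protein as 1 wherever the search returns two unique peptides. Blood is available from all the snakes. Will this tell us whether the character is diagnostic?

That coding could erase a real difference between your lineages. Snakes without the gene for a venom metalloproteinase can still yield its "unique" peptides, in at least one case across almost half the scorable part of the metalloproteinase domain. Reserving 0 for venoms with no peptides would hide the difference too.

1. Use the blood to identify a snake lacking the gene but retaining its relatives. Run its venom after a strong positive and your normal washes to measure background.
2. Search all files alike, with match-between-runs disabled.
3. Define the scorable sequence by removing regions shared with relatives or undetected in every venom.
4. For each snake, tabulate the fraction covered and the counts of the same peptides. Clear positives have almost full coverage and far higher counts.
5. Check run quality by repeating this for an abundant metalloproteinase expected in both lineages.

Code clear positives as 1, fragmentary coverage with trace counts as a provisional 0, and intermediates as unknown. Since barely expressed protein can resemble absence, sequence the intermediates and representatives of both lineages, and admit the character to the matrix once those calls hold.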